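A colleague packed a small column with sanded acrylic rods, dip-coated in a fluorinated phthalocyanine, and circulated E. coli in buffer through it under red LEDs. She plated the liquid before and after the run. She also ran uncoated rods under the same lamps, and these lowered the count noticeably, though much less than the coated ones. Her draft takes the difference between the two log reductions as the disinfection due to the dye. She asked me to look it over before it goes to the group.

Subtracting the uncoated run is customary, but it assumes that both sets of rods remove cells equally without any photochemistry. Bacteria can stick to sanded acrylic, and a hydrophobic fluorinated coating can nearly abolish that loss. The draft may therefore deduct a background that the coated column does not have. If bare rods take out half the cells, that would understate killing by 0.3 log.

The missing run is coated rods in the dark. She should test both kinds of rod, lit and dark, at least in triplicate, matching roughness, packing, aeration, temperature and sampling times. With L = log10(initial count / final count), the estimate is:

[L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]

This assumes independent losses. If the coated dark loss is negligible and the bare runs agree, essentially the whole reduction counts as photosensitization, and the bare loss is reported separately.

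Evidence for reduced adhesion is narrow, so she must measure it here. If the coated dark loss is substantial, she should recover and plate attached cells and compare total survivors.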